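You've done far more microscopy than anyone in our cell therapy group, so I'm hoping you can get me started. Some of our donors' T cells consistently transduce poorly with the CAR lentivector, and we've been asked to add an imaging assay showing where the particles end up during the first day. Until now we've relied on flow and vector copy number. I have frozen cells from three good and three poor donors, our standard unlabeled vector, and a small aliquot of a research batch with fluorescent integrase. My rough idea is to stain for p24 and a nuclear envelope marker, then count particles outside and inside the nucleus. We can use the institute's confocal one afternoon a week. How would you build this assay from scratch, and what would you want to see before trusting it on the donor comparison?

I'd count fluorescent integrase spots and use p24 as a secondary marker, because the host protein CPSF6 masks nuclear capsid from antibodies.

Pilot on one good donor, activated as usual. Fix at 2, 8 and 24 hours on poly-L-lysine (4% formaldehyde, 15 minutes), stain lamin B1, p24 and the cell surface, and image 50 cells per condition in 0.3 µm steps. Exposing nuclear p24 in T cells takes both PF74 (15 µM, final two hours, shorter if effective) and cold methanol after fixation (10 minutes). PF74 blocks nuclear entry and can open or move capsids, so reserve it for duplicate 8 and 24 hour wells. If nuclear integrase counts match a DMSO control and p24 finds most spots, use your unlabeled vector for those counts.

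Before trusting it, I'd want near-zero counts without vector, counts proportional to dose, nuclear entry blocked by lenacapavir, agreement between thaws, and the labeled batch reproducing your donor gap by flow. Then run good and poor donors together, scored blind, alongside copy number.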